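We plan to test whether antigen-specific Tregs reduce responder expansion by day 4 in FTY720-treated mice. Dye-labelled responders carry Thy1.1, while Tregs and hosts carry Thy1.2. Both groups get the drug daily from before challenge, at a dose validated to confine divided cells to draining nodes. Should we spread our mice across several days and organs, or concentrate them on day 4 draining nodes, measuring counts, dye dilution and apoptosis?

**Best answer**

Unlabelled Tregs could pass for heavily divided responders, but Thy1.1 separates them.

The subtler issue is inferring production from one site's contents, which misleads when groups lose material at different rates. In yeast, a mark on new histones can stay flat during their deposition, probably because enzymes promptly erase it. Tregs, for their part, appear to retain divided responders that would otherwise emigrate, making a suppressed node look busier.

That distortion requires control cells to leave, and your drug shuts the exit in both groups. Take the second option. Harvest the draining nodes on day 4 and compare absolute responder counts and dye profiles. Fewer cells and less dilution, with unchanged apoptosis, would support suppression.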